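Why might a bacterium thrive without its feeding receptor? Cells lacking the receptor for transferrin, an iron-carrying protein, can still grow on it, probably because another transporter picks up released iron. Mopping up more free iron reveals the defect, although very harsh conditions make accessory genes look essential too. An alternative route can therefore hide a loss, and the test's stringency decides what you see.

**Exercise**

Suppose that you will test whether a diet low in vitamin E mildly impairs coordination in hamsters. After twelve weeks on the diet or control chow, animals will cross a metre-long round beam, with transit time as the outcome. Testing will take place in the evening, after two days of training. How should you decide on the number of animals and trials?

**Solution**

A sample size calculation assumes that the outcome responds to the defect. If a bypass holds that outcome steady, replication merely gives a more precise estimate of almost no difference. Transit here is like bacterial growth, walking like the receptor, crawling like the second transporter, and beam diameter like iron scarcity. Even a large experiment could falsely acquit the diet.

Mice with mild deficits can sometimes crawl across at roughly normal walking speed. Results conflict between labs, and hamsters may differ, so begin with a pilot that compares crawled and walked times on a shared beam.

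Choose four diameters spanning easy to difficult, as the effect may be confined to the middle or the narrow end. Budget three filmed trials on each, all classified blind as walk, crawl or fail before times and slips are compared. Base animal numbers on the smallest difference worth detecting in the proportion of hamsters that walk most of their attempts. Plan for Fisher's exact test at each diameter, with a threshold of 0.05/4, or 0.0125.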